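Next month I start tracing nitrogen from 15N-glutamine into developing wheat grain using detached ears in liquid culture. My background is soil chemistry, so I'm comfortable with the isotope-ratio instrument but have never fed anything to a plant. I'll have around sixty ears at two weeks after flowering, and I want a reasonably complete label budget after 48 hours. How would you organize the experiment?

I'd use about twelve ears for a pilot, then treat each remaining ear and its vessel as a separate budget. Harvest eight labeled ears each at 6, 12 and 24 hours and twelve at 48, leaving six unlabeled controls and six spares. Tag ears at flowering so their ages match.

Cut stems long, remove the flag leaf, surface-sterilize the stem and recut under sterile water about 10 cm below the ear to prevent air blockage. Stand each through a foam plug in about 20 mL of filter-sterilized medium containing 4% sucrose, nitrogen-free minerals and 20 mM glutamine, buffered with MES near pH 5.5. Don't autoclave glutamine. Around 2 to 5 atom% is ample, preferably with both nitrogens labeled. Use about 20 °C and 16-hour days, keeping the vessels chilled to slow microbes.

Weigh and sample the medium at both ends, with earless vessels to check evaporation and losses. At harvest, rinse the stem base and keep the rinse. Separate grain, chaff, rachis, and submerged and upper stem, then dry, weigh and mill each, controls first.

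Calculate excess 15N in every fraction, including leftover medium and rinse, aiming for at least 90% recovery. Also compare tissue recovery with what disappeared from the medium, because unused feed can hide a poor budget. The pilot should confirm steady uptake and enrichments within your instrument's range.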